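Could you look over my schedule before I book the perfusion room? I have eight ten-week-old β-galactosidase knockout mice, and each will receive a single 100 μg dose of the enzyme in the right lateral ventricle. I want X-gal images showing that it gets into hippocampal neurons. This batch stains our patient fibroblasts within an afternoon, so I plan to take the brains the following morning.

Move the harvest to 48 hours. Fibroblasts are bathed directly in enzyme, so their speed is a poor guide to neurons within tissue. The following morning you would probably see blue vessels and blank neurons, even with successful delivery, because neuronal staining takes about two days to emerge. Perfuse five mice at 48 hours and, since the onset is only loosely established, three at 72 to 96 hours. The enzyme is long-lived, so waiting should cost little. If only vessels stain, look later before raising the dose or declaring failure.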